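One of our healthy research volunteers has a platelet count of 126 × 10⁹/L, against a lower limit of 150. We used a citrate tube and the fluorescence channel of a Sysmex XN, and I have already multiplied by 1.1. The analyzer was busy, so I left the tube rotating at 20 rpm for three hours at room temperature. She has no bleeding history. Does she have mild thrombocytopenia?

Her count is probably normal. Even slow rotation makes platelets aggregate in citrate, and fluorescence cannot recover them. You might allow 10–20% for a tube left standing for three hours, but rotation roughly doubles the loss to 30%. Her estimated fresh count is thus 126 / 0.70 = 180.

Record 126 as measured, mark 180 as approximate, and confirm with a fresh draw analyzed promptly. Choose EDTA, which mixing barely affects, unless her platelets clump in it. If you substitute magnesium sulfate, keep it upright and still, since rotation causes similar losses there too.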